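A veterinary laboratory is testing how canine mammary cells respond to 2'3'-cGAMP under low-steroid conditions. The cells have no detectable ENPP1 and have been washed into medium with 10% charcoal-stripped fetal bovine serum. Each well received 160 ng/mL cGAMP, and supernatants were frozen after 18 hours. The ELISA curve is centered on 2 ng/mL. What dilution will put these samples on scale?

Overnight cGAMP readings depend on the active hydrolase present, and charcoal-stripped serum can lack the activity found in ordinary serum, despite retaining most protein. Treating serum and cells as separate sources of loss gives:

Final concentration = input × fraction surviving serum × fraction surviving cells.

Without cellular ENPP1, both fractions should approach one here. Expect roughly 160 ng/mL, and dilute 160/2, or 80-fold. Assuming serum destroyed the dose would leave samples above the curve. The evidence covers one commercial product, so confirm your lot by comparing cell-free medium before and after incubation.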